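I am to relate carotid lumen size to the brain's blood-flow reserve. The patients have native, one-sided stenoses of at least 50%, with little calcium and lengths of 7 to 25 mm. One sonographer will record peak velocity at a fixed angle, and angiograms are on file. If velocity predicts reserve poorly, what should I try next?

Operator differences are the obvious worry, but there is only one operator. What bothers me is using one number for tightness in lesions of such different shapes. A score with a second input misranks cases that differ in it. Evolving populations, for instance, look less alike when fleeting mutations swell the gene count used to score their overlap. My extra input could be length, making long lesions seem too tight and blurring a real link with reserve.

I would have expected drag to slow their jets. Yet above roughly 7 mm, longer lesions can run faster at the same area, for unknown reasons. Reports conflict, so I will check. I'll measure each entire narrowing, obtain areas by angiographic densitometry, and fit velocity against length divided by area. If that model recovers area better than velocity alone in held-out patients, I'll retest reserve against its estimates.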